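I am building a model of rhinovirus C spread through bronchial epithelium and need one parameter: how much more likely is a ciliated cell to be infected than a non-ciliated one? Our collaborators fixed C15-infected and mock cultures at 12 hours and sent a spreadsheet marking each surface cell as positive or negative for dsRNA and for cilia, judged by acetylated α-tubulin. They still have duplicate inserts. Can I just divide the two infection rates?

That ratio would probably understate the preference for ciliated cells, and could even reverse it. Infection can disperse apical tubulin by 12 hours, although the cell keeps its lineage marker, FOXJ1. Each such cell is subtracted from your infected ciliated group and added to your infected non-ciliated group, so both rates go wrong. Your model would then include infections of non-ciliated cells that never happened.

Ask for new counts from the duplicates:

1. Combine a nuclear stain with J2 for dsRNA (mouse IgG2a, 1:1000) and 2A5 for FOXJ1 (mouse IgG1, 1:200), detected with isotype-specific secondaries. Directly labeled anti-acetylated tubulin goes on at the end.
2. Establish the FOXJ1 threshold from cells with and without tufts in each donor's mock.
3. Record complete stacks at no more than 1 µm spacing, and assign dsRNA to nuclei in cross-section. Take care with peripheral rings of signal, where the nucleus may sit unusually high. Report unassignable cells outside the main table.
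4. Classify infected and uninfected surface cells by one rule. FOXJ1 makes a cell ciliated even without a tuft. An unequivocal tuft without FOXJ1 also qualifies but is flagged. The remainder are non-ciliated.
5. Store tubulin appearance (apical, dispersed or absent) as a separate variable.
6. Per donor, obtain the ciliated fraction of scorable infected cells, then your parameter: (infected ciliated ÷ all ciliated) ÷ (infected non-ciliated ÷ all non-ciliated). Recompute both using tufts only to measure the distortion. If very few non-ciliated cells are infected, give a lower confidence bound for the ratio.

Do not borrow a correction factor. The evidence involves a single genotype and a handful of donors, it does not fix the size of the bias, and results elsewhere are mixed. Check whether FOXJ1-positive cells are tuftless more often among infected cells than among bystanders or mocks, which would favor injury over immaturity. Also look for frequent FOXJ1-negative, tufted infected cells, a warning that the marker is fading. Cells that have detached are missing from either estimate, and later time points will need their own validation.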